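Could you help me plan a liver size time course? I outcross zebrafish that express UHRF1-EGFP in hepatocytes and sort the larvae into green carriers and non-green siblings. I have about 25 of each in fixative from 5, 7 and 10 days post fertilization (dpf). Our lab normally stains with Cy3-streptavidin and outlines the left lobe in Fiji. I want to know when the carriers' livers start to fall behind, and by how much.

Outline your carriers by EGFP and their siblings by Cy3, after confirming that the labels agree at 5 dpf. Streptavidin detects endogenous biotin, and UHRF1-overexpressing livers stop staining by 7 dpf while sibling livers continue. Your usual procedure could score existing livers as absent.

Skip peroxide bleaching, and use anti-GFP if fixation or methanol has quenched the fluorescence. Stain both groups together and photograph the left side in both channels at all three ages.

In 5 dpf carriers, trace each lobe independently in each channel, excluding gut and yolk. Calculate d = ln(EGFP area / Cy3 area). The confidence interval for exp(mean d) should stay close to one relative to the deficit you care about, and d should not vary with size. If either check fails, use sections or cross an independent liver reporter into both groups.

Later agreement is an assumption, so examine some older livers anatomically for tissue lacking EGFP. Report projected left-lobe area, name each group's label, and list loss of staining as a separate phenotype.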